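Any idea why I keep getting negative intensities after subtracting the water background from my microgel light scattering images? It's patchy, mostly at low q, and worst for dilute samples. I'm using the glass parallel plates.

Most likely the stray scattering from the plates differs between your water and sample images. Dust and scratches give strong speckle at low q, and that pattern shifts whenever you reload or turn a plate. With dilute samples, the mismatch can exceed the signal.

To check, subtract two water images with a reload in between. Similar patches confirm it, and show your noise floor. Then work through these:

- Clean both plates, filter the water at 0.2 µm, and average sample and background over several complete slow turns. Rotation won't average out a stationary plate, so exchange liquids by pipette without lifting the top plate if you can.
- If the whole centre is negative, suspect scaling. Fix exposure and gain, warm up the laser for 30 minutes, and subtract dark frames. Then multiply the background by the sample's transmission relative to water.
- If you see paired bright and dark lobes around the beam stop, the beam or camera has shifted. Take a fresh background just before each sample, at the same gap and temperature.

Keep negative pixels when averaging azimuthally, because clipping them to zero biases the result upward. If the average is still within the noise floor, drop that q range, or gain signal with a higher concentration or wider gap, keeping transmission above roughly 90%.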